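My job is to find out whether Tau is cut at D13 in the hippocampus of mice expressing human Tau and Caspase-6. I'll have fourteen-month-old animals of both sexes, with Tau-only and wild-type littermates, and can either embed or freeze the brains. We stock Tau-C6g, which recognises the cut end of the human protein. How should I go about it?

Whatever I choose, one antibody will have to pick out one fragment among thousands of proteins. In a section, I'd see where it settled with no clue to what held it, and an unrelated neuronal protein could give a very convincing picture. Separating the proteins first would at least give me a size to check.

With Tau-C6g this is a known problem. In paraffin sections, at 1:100 after pH 9 retrieval, it labels wild-type brain, although mouse Tau lacks the epitope. Its target there is unidentified. I could end up reporting cleavage throughout a hippocampus that has none.

Since staining won't establish the cut, I'll freeze the tissue for a denaturing blot and homogenize it in RIPA with protease and phosphatase inhibitors. My standard will be 200 ng of recombinant human Tau digested with 330 ng of active Caspase-6 at 37°C for one and four hours. I'll run it beside undigested Tau and 20 µg of each lysate, using an antibody dilution that detects the digest but not intact Tau.

A Tau-sized band counts if wild-type brain and undigested Tau lack it, and I'll credit Caspase-6 only if it exceeds the Tau-only level. The antibody can miss cleaved brain Tau while detecting the standard, so I'll record empty lanes as inconclusive.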